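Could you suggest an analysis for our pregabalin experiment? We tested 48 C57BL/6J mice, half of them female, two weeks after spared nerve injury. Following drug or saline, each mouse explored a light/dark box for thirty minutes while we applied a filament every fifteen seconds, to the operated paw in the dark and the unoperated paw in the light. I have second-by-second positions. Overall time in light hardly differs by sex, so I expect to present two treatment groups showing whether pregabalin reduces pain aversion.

Start with the saline mice, split by sex. Limited evidence suggests females can fail to develop avoidance under a protocol that works in males, despite similar totals.

Plot percent time in light in five-minute bins and calculate each mouse's last-minus-first change. Require each sex to prefer darkness overall yet move toward the light, judging by the mean change, its confidence interval and individual curves.

Where that holds, compare pregabalin and saline changes directly. Otherwise, present that sex as inconclusive, because there was no avoidance to relieve. Merge the sexes only if both qualify and behave similarly.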